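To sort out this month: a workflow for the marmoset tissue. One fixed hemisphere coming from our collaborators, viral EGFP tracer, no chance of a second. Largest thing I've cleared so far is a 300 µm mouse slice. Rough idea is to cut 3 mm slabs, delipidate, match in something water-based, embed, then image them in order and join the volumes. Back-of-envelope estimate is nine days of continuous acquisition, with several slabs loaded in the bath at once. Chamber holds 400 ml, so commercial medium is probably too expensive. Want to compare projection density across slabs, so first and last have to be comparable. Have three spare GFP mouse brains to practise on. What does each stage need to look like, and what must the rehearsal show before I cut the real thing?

My main risk is GFP fading over nine days, even unilluminated, and mimicking sparser projections. I'll slow it with 1% (w/w) EDTP (Quadrol, not EDTA), store slabs dark and load each after identical equilibration.

- I'll confirm fixation history, photograph the hemisphere and cut agarose-supported 3 mm slabs, recording order and cut faces.
- I'll delipidate together in CUBIC-L at 37 °C, starting with one to two weeks and changing it every two days, then wash in PBS.
- For matching, I'll use 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine and 1% EDTP by weight in water, one day at half strength, then full strength at 25 °C, changed daily until clear. One 2 litre batch should cover changes. CUBIC-R+ (45% antipyrine, 30% nicotinamide, 0.5% N-butyldiethanolamine, index about 1.52) and costlier iohexol are fallbacks, each needing an EDTP trial.
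- I'll embed in 2% agarose in that medium, keep 1% EDTP in the sealed bath to prevent washout, and check index and pH daily. Matched oil also stops evaporation, if the chamber allows.
- I'll randomise slab order, fix settings at low exposure, overlap tiles 10 to 15% and image a bead standard and reference tile daily, then register to the photographs and measure axon length per volume, corrected for swelling.

Mouse one tunes clearing. Since protection is partial and unproven in marmoset, mouse two runs all nine days with and without EDTP at matched pH. Mouse three confirms any fixes. Before cutting, I need index within 0.002, day nine signal and density within about 10% of the equilibrated baseline, sharp axons at full depth and joinable faces. Marmoset white matter will clear more slowly, so an offcut goes first.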